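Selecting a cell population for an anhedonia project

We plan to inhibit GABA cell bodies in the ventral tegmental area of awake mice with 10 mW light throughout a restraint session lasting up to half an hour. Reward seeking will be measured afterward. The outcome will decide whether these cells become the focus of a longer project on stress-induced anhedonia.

Use eNpHR3.0 for this experiment.

1. Illuminate continuously, including fluorophore-only controls. Its effect on accumbens oscillations lasts 30 minutes; eArch3.0's recedes over one. Ion pumping, expression, wavelength, light schedule and oscillations recovering despite inhibition are all candidate explanations, with no front-runner.
2. Compare early, late and post-light unit firing with light-off firing during restraint, because results vary by laboratory.
3. Try shorter illumination or validate another inhibitor if firing recovers or rebounds, since either could mislead the project.
4. Decide whether to pursue these cells only after confirming sustained suppression.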